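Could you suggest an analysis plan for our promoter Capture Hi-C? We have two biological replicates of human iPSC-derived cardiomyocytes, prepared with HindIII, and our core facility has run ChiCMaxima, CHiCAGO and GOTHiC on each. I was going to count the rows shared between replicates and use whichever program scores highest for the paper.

Shared rows will probably favor GOTHiC, near 50% against under 10% for ChiCMaxima, without establishing that its loops are better. Sparse libraries often place one loop on different fragments. For each program, plot the distances from calls to their nearest same-bait calls in the other replicate. Use these to select one common tolerance, usually 20 kb, and keep calls matched within it. Report this higher agreement beside the exact figure, with denominators, and avoid claiming single-enhancer resolution. Rankings vary across labs, so check yours alongside CTCF and H3K27ac enrichment.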